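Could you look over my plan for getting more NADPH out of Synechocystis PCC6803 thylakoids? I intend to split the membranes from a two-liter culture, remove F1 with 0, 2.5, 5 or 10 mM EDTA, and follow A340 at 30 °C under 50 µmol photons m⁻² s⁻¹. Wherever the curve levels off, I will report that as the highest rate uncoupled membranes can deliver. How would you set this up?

The usual approach takes the top of the EDTA curve as the ceiling, and here that misses about half the attainable rate. Stripping alone adds only about a third, with nothing more between 2.5 and 10 mM. Membranes treated at 10 mM have almost no phycobilisomes left, and the lack of these light-harvesting antennae limits them.

1. Strip in 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice with 10 mM MgCl₂ replacing the EDTA.
2. Add purified phycobilisomes so that each milliliter holds 18 µg phycocyanin, 9 µg allophycocyanin and 5 µg chlorophyll.
3. Leave for 20 minutes in the dark at room temperature, then pellet to remove unbound antennae.
4. Reconstitute the unstripped control too, since isolation alone depletes its antennae.
5. Assay at 5 µg chlorophyll/mL with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺.

Expect the stripped rate to roughly double, approaching that of the reconstituted control given 5 µM FCCP. Report the rate you measure after add-back.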